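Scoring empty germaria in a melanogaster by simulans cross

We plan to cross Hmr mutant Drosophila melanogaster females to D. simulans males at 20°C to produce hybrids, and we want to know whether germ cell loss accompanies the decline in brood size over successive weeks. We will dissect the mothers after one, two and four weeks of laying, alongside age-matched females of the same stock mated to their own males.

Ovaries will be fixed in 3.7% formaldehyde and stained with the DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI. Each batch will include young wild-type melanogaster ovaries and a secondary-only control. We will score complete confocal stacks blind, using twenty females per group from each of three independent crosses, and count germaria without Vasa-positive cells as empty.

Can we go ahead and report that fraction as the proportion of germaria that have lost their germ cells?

The ovaries you are dissecting belong to the mothers, and that settles most of the possible trouble. In a melanogaster by simulans cross, the natural worry is that an antibody might recognise the simulans protein poorly, making germ cells look absent when they are merely unstained. But your females are pure melanogaster, whichever males they mate with. Their germ cells make melanogaster Vasa, which this antibody routinely detects, and the germline defects of hybrids would concern their daughters.

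A failed stain could also mimic an empty germarium. However, the young wild-type ovaries will reveal a bad batch, and the secondary-only control will show whether background could pass for a germ cell. Traffic jam and DAPI let you identify the somatic structure independently of Vasa, while Traffic jam staining also shows that antibodies entered the tissue. Complete stacks remove the risk of missing a remaining cell above or below a single plane, and blind scoring protects the borderline calls.

Could germ cells persist but stop making Vasa? That is possible in principle, but Vasa is expressed from the stem cells through the developing cysts, and nothing you describe gives a reason to expect it to disappear from living germ cells. Even lying relatively dormant, as they might in a poorly mated female, those cells should still stain.

Age and the Hmr mutation could each contribute to germ cell loss, but both are shared by your age-matched females mated to their own males. That comparison will show whether any loss is particular to the interspecific cross. Brood size might also fall through sperm depletion or hybrid death, which would matter if you were assigning a cause. You are asking whether germ cell loss accompanies the decline, and sampling sixty females per group across three independent crosses is a sound way to find out.

So yes, go ahead and report that fraction as the proportion of germaria that have lost their germ cells. I am confident that the design supports that reading.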